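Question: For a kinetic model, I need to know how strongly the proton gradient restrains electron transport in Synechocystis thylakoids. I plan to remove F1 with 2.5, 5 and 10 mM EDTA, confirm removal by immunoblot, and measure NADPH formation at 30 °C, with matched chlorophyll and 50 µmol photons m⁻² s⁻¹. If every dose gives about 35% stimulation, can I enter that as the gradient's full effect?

Best answer: Most people would suspect incomplete F1 removal, but your blot will address that.

The weaker assumption is that a removal step changes only one thing. Whatever is loosely held can leave with the target. Rinse the acid from polyvinyl alcohol fibres made for cell culture, and blended-in adhesion peptides escape too, although the fibres look untouched. The chemistry differs, but your membranes can also look complete after losing a working part.

Here that part is the phycobilisome antenna, which contains no chlorophyll and so escapes your normalisation. EDTA detaches it along with F1. At your light intensity, reduced absorption offsets much of the benefit of uncoupling, so the plateau is false and your model would make the gradient's restraint too weak.

After stripping at 10 mM, wash twice into 10 mM MgCl₂. Give both stripped and unstripped membranes purified phycobilisomes for 20 minutes in darkness, then pellet them. Start at about 18 µg phycocyanin per 5 µg chlorophyll, and increase the dose until the rate stops rising. Expect roughly twofold stimulation. Before entering the figure, check it against reconstituted, unstripped membranes given 2 mM ADP, with and without 5 µM FCCP.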